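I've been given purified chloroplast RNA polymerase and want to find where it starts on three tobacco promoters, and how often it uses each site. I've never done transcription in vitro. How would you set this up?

I'd transcribe each promoter from a supercoiled plasmid with unlabelled NTPs, then map the RNA by primer extension. Band position gives the start site, and intensity gives relative usage, since each cDNA carries one label. First ask which enzyme you have: the bacterial-type PEP needs a sigma factor, which purification can remove, while the phage-type NEP recognises different promoters.

Clone roughly 200 bp upstream and 50 bp downstream of each expected start into the same vector, ideally ahead of a terminator. One vector primer, 80 to 120 bases downstream of the starts, then serves all three and ignores contaminating chloroplast RNA. Include a positive control, such as psbA for PEP.

Start with 25 µl containing 40 mM Tris pH 8, 10 mM magnesium chloride, 50 mM KCl, 1 mM DTT, RNase inhibitor and 10 nM plasmid. Titrate the enzyme on your control first. Preincubate for ten minutes at 30°C, add 0.4 mM of each NTP and incubate for 20 minutes. Treat with DNase, phenol extract and precipitate with glycogen, keeping everything RNase-free.

Anneal excess 5' phosphorus-32-labelled primer and reverse transcribe at about 50°C with a thermostable enzyme. Run the products on a 6 to 8% urea gel beside a sequencing ladder made with the same primer. Phosphorimage three independent reactions and express each start as a fraction of that promoter's total. To compare promoters, add a recovery control RNA before extraction.

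Include no-enzyme and no-NTP controls. If even the positive control is blank, test the primer extension on a T7 transcript before suspecting the polymerase or missing sigma. That transcript also reveals reverse transcriptase stops that mimic starts.

Without radioactivity, use a fluorescent primer and capillary electrophoresis. If signal is scarce, 5' RACE is more sensitive, though less reliable for proportions.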